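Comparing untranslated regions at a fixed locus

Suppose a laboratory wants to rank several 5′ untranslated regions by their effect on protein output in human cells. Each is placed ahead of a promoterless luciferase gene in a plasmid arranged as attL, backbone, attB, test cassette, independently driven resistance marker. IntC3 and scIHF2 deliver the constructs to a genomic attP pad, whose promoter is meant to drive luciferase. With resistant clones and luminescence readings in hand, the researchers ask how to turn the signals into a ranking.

Establish what the promoter transcribes before ranking anything. Offered both sites, IntC3 tends to insert the entire plasmid through attL. Opening the donor there gives promoter, attP, backbone, attB, cargo, attL, so dim clones may reflect intervening backbone. Test for this with promoter-to-backbone and cargo-to-pad PCRs, screen simultaneously for attB entry and backbone-free insertion, and sequence the junctions. The preference has been little tested across loci, so let these results decide. If backbone intervenes, remake the lines using donors without attL, and rank those instead.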